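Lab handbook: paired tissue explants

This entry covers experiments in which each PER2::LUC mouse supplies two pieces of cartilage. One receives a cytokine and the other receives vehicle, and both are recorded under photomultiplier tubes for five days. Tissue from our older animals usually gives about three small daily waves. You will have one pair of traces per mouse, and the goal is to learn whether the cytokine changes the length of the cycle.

1. Remove spikes, subtract a centered 24-hour rolling average, smooth across three hours, and retain hours 24 to 96. A shared window makes the estimates comparable.

2. Confirm that the vehicle pieces are rhythmic, since they supply the reference period.

3. Fill five columns per explant: the damped cosine period and the mean gaps between successive peaks, troughs, upward mean-crossings, and downward mean-crossings. One column is insufficient because small waves that change shape can make a treatment look significantly faster by one measure and slower by another.

4. Subtract vehicle from cytokine within each mouse, column by column. Pairing removes animal differences, but it leaves any distortion caused by treatment.

5. Test each column with 10,000 random within-mouse label swaps and correct by Bonferroni. Never average the columns, because contradictions would vanish.

6. Report all five, because their agreement determines the claim. Give a direction and range when signs match, mark a lone effect as tentative, and record opposing significant effects as unresolved.

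7. Follow up with longer recordings, because no column is a proven tiebreaker.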